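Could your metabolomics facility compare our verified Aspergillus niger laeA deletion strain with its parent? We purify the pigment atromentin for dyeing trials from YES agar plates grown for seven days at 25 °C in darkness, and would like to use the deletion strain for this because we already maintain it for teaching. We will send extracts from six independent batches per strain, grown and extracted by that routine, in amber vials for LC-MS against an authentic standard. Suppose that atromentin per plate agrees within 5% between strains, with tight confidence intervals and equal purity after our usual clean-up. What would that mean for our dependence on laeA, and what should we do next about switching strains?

My first thought is that LaeA regulates much of secondary metabolism in Aspergillus, so I would not have assumed that a deletion strain could keep making this pigment. Its effects vary with the compound and the culture conditions, though, and a direct measurement outranks that expectation. What matters is whether this comparison could give a false match, or a true one that fails to carry into production.

A strain comparison predicts production when the medium, age, temperature, lighting and extraction are those of the real process. Here they all are. Light or liquid culture might change the contribution of LaeA, but this pigment comes from YES plates after seven days in darkness, exactly as tested. Amount per plate is also the useful measure. The mutant might grow or sporulate differently and make a different amount per gram of mycelium without changing the harvest.

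Could I be measuring the wrong thing? Colour alone would be ambiguous in such a pigmented fungus, but LC-MS against an authentic standard identifies the compound. The deletion is verified, and amber vials limit light damage. Different co-extracted metabolites could alter ionisation, yet that would have to cancel a real yield difference almost exactly across the batches, which seems remote. Ordinary quantification within the calibration range deals with detector saturation.

I also wonder whether the agreement could merely reflect noisy data, but six independent batches per strain with tight intervals support real equivalence. The remaining practical worry would be other metabolites following atromentin into the dye preparation, and equal purity after the usual clean-up answers that. I see no gap that complementation or expression measurements would close for this decision.

That result would mean laeA is not needed for your atromentin yield or purity under this routine, and I would be confident in that reading, without extending it to other growth conditions. Switch to the deletion strain you already maintain, and keep growing, extracting and purifying as you do now.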